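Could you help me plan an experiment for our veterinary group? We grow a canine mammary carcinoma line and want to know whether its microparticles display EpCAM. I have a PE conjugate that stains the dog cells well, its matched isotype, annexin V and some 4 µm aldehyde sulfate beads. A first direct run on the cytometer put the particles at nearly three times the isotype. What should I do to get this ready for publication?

First make microparticles from cells that lack EpCAM, because these will be your real baseline. Antibodies can adhere to particles without their target, and neither an isotype nor a particle-free tube reliably measures that. Your present shift could be entirely background.

1. Confirm that your control cells, perhaps canine fibroblasts and a lymphoid line, are EpCAM-negative. Make several preparations exactly as for the carcinoma, all in serum-free medium. Add a positive control, such as platelet particles with a dog-reactive anti-CD41.

2. Filter and titrate the EpCAM conjugate. Use it at one concentration on equal amounts of carcinoma and control particles.

3. In direct runs, analyse annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton distinguishes vesicles from protein complexes, though it cannot show specific binding.

4. For bead runs, block with glycine plus 5% bovine serum albumin and test each antibody on beads without particles. Blocking does not work in everyone's hands.

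5. If those beads stay bright, try staining first. Stain about 15 µg of particle protein in 100 µl for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads, leave overnight at 4°C and wash at 300 × g. Process antibody alone too, in case aggregates pellet. Neither order is proven superior, and both require the EpCAM-negative particles.

6. Calculate carcinoma fluorescence minus negative particle fluorescence. Claim detection only if this consistently exceeds the spread among negative preparations. If they shift together, write that no specific staining was detected.

7. Confirm a weak or central finding by immunogold electron microscopy.

A negative result would not prove absence, since cytometers miss small or dim vesicles. The evidence for this background on microparticles comes from one laboratory and few markers, so your own controls must establish its size for this antibody.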